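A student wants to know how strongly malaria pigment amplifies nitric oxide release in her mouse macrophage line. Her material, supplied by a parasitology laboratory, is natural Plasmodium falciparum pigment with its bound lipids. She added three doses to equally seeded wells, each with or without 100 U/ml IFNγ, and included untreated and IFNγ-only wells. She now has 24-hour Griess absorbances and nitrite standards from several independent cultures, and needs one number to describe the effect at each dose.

The calculation follows from how the color in each well comes about.

1. Activated macrophages release nitric oxide, some of which accumulates as nitrite. Within the linear range, absorbance is A = b + kC, where C is nitrite concentration. Fit b and k using standards in culture medium, and recover C = (A − b)/k for every well.

2. IFNγ alone produces a concentration C₀. If pigment at dose d multiplies that output by a factor F(d), the combined treatment produces C(d) = F(d) × C₀. Therefore F(d) = C(d)/C₀. Volume, incubation time and cell number cancel when they match between wells.

3. Ask what material F describes. This becomes a problem when synthetic hemozoin is weighed out as a substitute for pigment. Loosely controlled precipitation yields aggregated nanocrystals, which can give an F near three in a mouse macrophage line where parasite-sized synthetic crystals give about two. Division cannot remove that difference, because the crystals affect only the numerator. Natural pigment can also be more stimulatory than acid-precipitated material, although the evidence is thin. A substitute therefore needs both a size check and a direct comparison with natural pigment.

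4. Here the wells received natural pigment with its lipids attached. No laboratory precipitation set its crystal size, and nothing is standing in for the substance of interest. The ordinary ratio answers her question without an extra term.

5. Compare pigment-only wells with untreated wells. If they match, an F above one reflects amplification of the IFNγ response. If pigment alone raises nitrite, report that effect separately.

6. Calculate F for each dose within each culture, then summarize across cultures with a confidence interval. The fractional increase over IFNγ alone is F − 1.

She can report these values directly as the effect of this natural pigment preparation on her cell line.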